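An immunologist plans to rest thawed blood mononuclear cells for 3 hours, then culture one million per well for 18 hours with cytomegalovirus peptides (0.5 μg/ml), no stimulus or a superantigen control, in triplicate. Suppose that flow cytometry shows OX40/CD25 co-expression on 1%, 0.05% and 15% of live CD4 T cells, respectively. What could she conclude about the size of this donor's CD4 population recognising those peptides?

She could conclude that roughly 1% of this donor's CD4 T cells respond specifically to these peptides. Subtracting the background gives 0.95%, or about one cell in a hundred, which is a substantial but quite plausible memory population for someone carrying cytomegalovirus.

The signal is twenty times the unstimulated value, and the 15% superantigen response shows that the thawed cells could respond and the staining worked. If roughly a third of the mononuclear cells are CD4 T cells, each peptide well contains about 3,000 positive cells, enough to count precisely. Eighteen hours is also too short for appreciable division, so the percentage reflects cells already present in the sample.

Could the true responders have switched on these markers in their neighbours? The unstimulated wells would not reveal that, since they lack the responders' cytokines. However, strong expression of OX40 and CD25 together depends mainly on T cell receptor signalling. Cytokines such as IL-2 can bring some cells, particularly regulatory T cells, into the gate, but to double the estimate, each true responder would have to recruit a neighbour to full co-expression overnight. That is unlikely with a short peptide stimulation engaging so few cells, and a smaller contribution would leave the conclusion intact.

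She can report a background-subtracted frequency of 0.95% peptide-responsive CD4 T cells, or roughly 9,500 per million, with the spread of her triplicates.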